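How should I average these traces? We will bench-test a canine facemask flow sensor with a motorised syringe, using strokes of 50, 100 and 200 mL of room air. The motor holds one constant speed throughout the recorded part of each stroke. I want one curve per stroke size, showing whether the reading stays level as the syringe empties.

The customary choice is to line traces up by volume, which gives little room to any period when little is moving. It can therefore mislead if there is a slow phase. Awake dogs with severe bronchial collapse can have one: they exhale quickly and then trail off at length, with no scoop on the loop, so their breaths need plotting against time.

Your syringe has no slow phase. At constant speed, every tenth of the recorded volume takes a tenth of the recorded time, and the two axes are equivalent. Resample each trace at equal volume steps, average within each stroke size, and check that the flow-volume line is flat.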